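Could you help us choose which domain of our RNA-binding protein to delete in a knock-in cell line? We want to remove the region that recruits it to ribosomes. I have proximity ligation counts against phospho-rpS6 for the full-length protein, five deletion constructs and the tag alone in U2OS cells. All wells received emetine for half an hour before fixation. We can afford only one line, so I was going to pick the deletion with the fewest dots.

Recheck the ranking before ordering anything. Emetine, like an hour of 200 µg/ml cycloheximide, can deplete translation-dependent signal, so you may be ranking leftovers. Repeat the panel with vehicle and with cycloheximide at 100 µg/ml for 15 minutes at 37 °C. Blot for construct levels and for phosphorylated and total eIF2α to detect initiation arrest. Because this regimen is not broadly validated, require baseline eIF2α phosphorylation and (treated − tag-only)/(vehicle − tag-only) near one for the full-length protein. Otherwise, use the vehicle counts. Then choose among comparably expressed deletions.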